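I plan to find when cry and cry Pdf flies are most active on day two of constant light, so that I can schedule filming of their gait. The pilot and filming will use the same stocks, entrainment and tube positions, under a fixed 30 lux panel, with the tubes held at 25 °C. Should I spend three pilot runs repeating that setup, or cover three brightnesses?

Best answer: Heat from the panel is no issue with tube temperature controlled. What might give one pause is comparing genotypes at a single stimulus level, since groups that respond unequally can change order at another. Indeed, cry Pdf flies go from peaking after cry controls in dim light to peaking before them in bright light, while the controls stay almost still. The reason is unknown.

That misleads you only if you carry the result to different lighting, or announce a general delay from losing PDF. You will film under the very panel that you used for the pilot, so the peak at 30 lux is exactly what you need.

Repeat your setup. Use about 30 flies per genotype, fit each fly's day-two peak and take circular means. Runs can differ by two or three hours, so let the three repeats set the width of each filming window.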